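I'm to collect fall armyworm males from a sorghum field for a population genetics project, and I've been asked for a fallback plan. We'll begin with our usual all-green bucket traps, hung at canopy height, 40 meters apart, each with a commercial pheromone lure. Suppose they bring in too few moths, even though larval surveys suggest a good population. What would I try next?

I could buy another lure or add buckets, but either would leave me with a target that matches the vegetation around it. Where an insect combines smell with sight to find a source, improving the smell may do little for a failure in the last stretch of the approach. A green bucket among sorghum leaves is close to camouflaged. If that matters to armyworms, my counts would understate what is available, and I could spend the season testing blends while the flight passed.

I know the effect from corn earworm, whose males appear to use brightness against foliage at night. Buckets with yellow and white parts can catch two to four times as many as green ones, and white cheesecloth raises the catch of gray wire cones by an unpredictable amount. I can't assume that another species behaves alike, but it is cheap to find out.

My fallback will be to wrap half the buckets in white cheesecloth, with equal layers and every opening clear, and to hang all the traps where leaves don't screen them. Wrapped and plain buckets will go in replicated blocks with lures from one batch, moving through the positions nightly. I'll divide each catch by its block's total for the night and look at raw numbers too. If brightness helps, the wrapped buckets should take the larger share wherever they hang, and then I'll wrap the others.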